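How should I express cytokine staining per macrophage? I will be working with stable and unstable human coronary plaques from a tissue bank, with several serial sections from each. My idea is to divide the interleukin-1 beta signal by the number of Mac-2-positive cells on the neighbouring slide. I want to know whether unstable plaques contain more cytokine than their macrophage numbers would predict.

That denominator could create the excess you are looking for. Many CD68-positive cells lack Mac-2, and the share is larger in unstable plaques, which inflates their ratio more.

Label the neighbouring slide for both markers and nuclei, run matched IgG controls, and count the entire plaque cross section. Compare CD68 content between plaque types, then separately compare the proportion of CD68-positive cells showing Mac-2.

Divide your signal by the CD68 count. Because smooth muscle cells can also take on that marker, report the ratio as "signal per CD68-positive cell".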